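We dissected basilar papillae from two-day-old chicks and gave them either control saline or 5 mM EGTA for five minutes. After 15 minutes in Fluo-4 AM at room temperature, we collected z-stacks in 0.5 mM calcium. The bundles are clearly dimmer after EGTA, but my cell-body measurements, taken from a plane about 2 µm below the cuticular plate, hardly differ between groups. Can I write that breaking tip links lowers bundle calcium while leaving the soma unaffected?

Much of the Fluo-4 signal just below the cuticular plate appears to come from dye held in organelles, and it persists after tip links break. Your short, cool loading reduces this pool without removing it, so that plane cannot establish that soma calcium is stable.

Reslice the stacks to show cells lengthwise, and confirm that the bundle exposure did not saturate the somata. Use bundle-to-base intensity profiles from both groups to locate the apical puncta. Then box each soma from its midpoint to just inside its basal pole, starting lower in both groups if puncta intrude. Reject splayed bundles and very bright, extruding cells, but never reject a cell for dimness alone. Divide integrated density in equal-sized boxes by the matched control mean.

Expect basal fluorescence to fall by about half, with considerable scatter among cells. The base probably responds because closing transduction channels hyperpolarizes the cell and shuts voltage-gated calcium channels. Blocking transduction with 100 µM tubocurarine provides an independent check. Trapping is an inference, so check that your own puncta stay bright while the base dims.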